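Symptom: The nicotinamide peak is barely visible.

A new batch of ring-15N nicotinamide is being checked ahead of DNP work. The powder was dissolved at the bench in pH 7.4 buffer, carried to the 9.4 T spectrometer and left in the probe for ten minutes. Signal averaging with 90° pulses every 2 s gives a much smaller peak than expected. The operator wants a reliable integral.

This sample is thermally polarized inside the probe, so the journey cannot matter. Suspect ordinary saturation, keep the buffer, and wait five T1, roughly 90 s, between pulses.

Transport matters when the compound is hyperpolarized and crosses low fields. It then needs ordinary water at pH 12–13, with no protective additive or transfer magnet, because its lifetime keeps growing far above the pKa. D2O cannot save neutral transfers and may reduce T1 and polarization in base. That advice has limited, mixed support, so test it with a pH series when DNP work begins.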